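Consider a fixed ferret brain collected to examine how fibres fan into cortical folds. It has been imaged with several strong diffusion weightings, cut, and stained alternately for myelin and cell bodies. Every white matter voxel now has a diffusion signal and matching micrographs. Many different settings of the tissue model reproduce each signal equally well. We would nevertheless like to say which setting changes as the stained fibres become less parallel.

Most people would first regress the signal on myelin dispersion d. To see what that estimates, start from the signal itself.

It is a fibre response averaged over an orientation distribution. Broadening the distribution redistributes signal among directions, lowering each shell's l=2 invariant while preserving its l=0 mean. Exchanging axons for extra-axonal space also lowers l=2, but moves l=0. Collect these invariants in y, and let m be myelin density. For centred metrics, to first order,

y = y₀ + β_d·d + β_m·m + noise.

Regression on d alone therefore returns

β_d + β_m·Cov(d,m)/Var(d).

In white matter, that covariance is often strongly negative. Since pure dispersion contributes nothing to l=0, the second term supplies the entire mean shift. Even when small, it sits in precisely the measure that separates the explanations, so expect axon replacement to win.

Removing that term requires a joint fit. Measure area fraction and structure tensor dispersion in both stains, examine their correlations, and solve Y = Xβ with all four centred columns plus an intercept y₀. The change across a metric is Δy = βδ, where δ runs from its 0.1th to its 99.9th percentile. Bootstrapping voxels yields its covariance C.

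Now a parameter change of size a produces approximately a times the signal derivative. Degeneracy makes that derivative uncertain, so learn its mean μ and covariance Σ, given baseline, by perturbing about 20,000 draws from tissue-appropriate priors. Fractions must move in opposite pairs. Adding measurement error gives

Δy ~ N(aμ, a²Σ + C).

Integrate over both signs of a and normalise over candidates.

Normalisation forces a winner, so plot its prediction, compute the chi-squared distance, and leave poor matches unexplained. The derivation assumes one change at a time and cannot remove unstained influences. Empirical support remains narrow, but refitting each metric singly reveals whether the extra term matters in this ferret.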